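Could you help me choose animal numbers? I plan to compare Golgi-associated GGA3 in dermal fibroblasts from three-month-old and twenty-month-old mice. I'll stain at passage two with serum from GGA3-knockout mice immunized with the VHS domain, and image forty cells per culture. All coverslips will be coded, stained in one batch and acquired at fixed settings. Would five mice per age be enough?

Drift between staining sessions is the usual worry in an intensity comparison, but your single batch and fixed settings take care of that. I am more concerned that you are measuring one of several similar proteins without knowing how much of each the cells hold. An antiserum reports whatever it binds. As its intended target becomes rarer, a weakly recognized relative supplies more of the signal, and extra replicates only measure that relative more precisely.

It happens that GGA3, though easy to detect in mouse brain and human fibroblasts, is barely detectable at best in mouse dermal fibroblasts. They express GGA1 well, in the same compartment. An apparent effect of age on GGA3 could therefore be a change in GGA1.

Raising the serum in a knockout doesn't exclude this, because those mice can make antibodies to GGA1 despite expressing it. That is known from blots, and the extent in fixed cells needs testing. Before committing animals, blot passage-two cultures of both ages beside brain, probing for GGA1, GGA2 and GGA3. Load 25 µg of lysate next to about 2–8 ng of each purified protein, adjusting the standards to bracket your bands. Next, stain wild-type, GGA3-null and GGA1-null fibroblasts together. If there is signal that depends on GGA3, use its variation between mice in a pilot to set your numbers. If GGA3 is undetectable, take the aging question to a cell type that expresses it.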